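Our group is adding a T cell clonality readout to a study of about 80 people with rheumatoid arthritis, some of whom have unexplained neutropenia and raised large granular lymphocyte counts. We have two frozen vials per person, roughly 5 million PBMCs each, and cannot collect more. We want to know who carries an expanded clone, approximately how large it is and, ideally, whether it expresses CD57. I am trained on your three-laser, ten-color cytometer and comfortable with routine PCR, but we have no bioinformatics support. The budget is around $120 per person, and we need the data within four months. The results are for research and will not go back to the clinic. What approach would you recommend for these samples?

I would use flow cytometry with TRBC1 and TRBC2 antibodies. A clone expresses only one of these constant regions, so a single tube gives you its presence, approximate size and CD57 status without bioinformatics. Allow roughly $50–90 per person, depending on antibody prices and instrument fees.

1. Build a panel of viability dye, CD3, CD4, CD8, TRBC1, TRBC2, CD57, CD5, CD7 and TCRγδ. Give the TRBC antibodies bright fluorochromes. Use both, since TRBC1 alone can give spurious dim subsets that prevent accurate clone sizing.

2. Spend the first month titrating on spare healthy PBMCs, checking that your CD3 antibody allows clear TRBC separation. Jurkat cells make a convenient TRBC1-positive control. Some TRBC2 antibodies, such as SAM.2, can stain weakly and undercount. This varies between laboratories, so confirm that yours gives two distinct clusters with only a few percent of αβ cells negative for both.

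3. Thaw one vial per person with DNase, in batches of about ten with a common healthy control. Stain 1–2 million cells and acquire at least 100,000 live T cells where possible. Freeze leftovers as pellets for DNA, and keep the second vial in reserve.

4. Exclude γδ cells, then examine TRBC within CD4, CD8, CD57-positive and CD5-dim subsets, since totals can hide clones. Call a discrete population restricted if more than 85% uses one TRBC, keeping double negatives in the denominator.

5. Report each clone as a percentage of T cells, with its CD57-positive fraction. A blood count from the same draw lets you estimate absolute numbers from its share of lymphocytes.

For borderline cases or γδ expansions, which TRBC cannot assess, run BIOMED-2 TCR gamma PCR on the pellets. PCR alone would not give reliable size or phenotype. Commercial TCR sequencing is better for tracking clones over time, but would probably exceed your budget. If someone has raised large granular lymphocytes without a T cell clone, check for an NK expansion with CD16 and CD56.

Small CD8+CD57+ clones are common in older people and do not by themselves mean leukemia, so compare clone sizes between participants with and without neutropenia, gating blind to group.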